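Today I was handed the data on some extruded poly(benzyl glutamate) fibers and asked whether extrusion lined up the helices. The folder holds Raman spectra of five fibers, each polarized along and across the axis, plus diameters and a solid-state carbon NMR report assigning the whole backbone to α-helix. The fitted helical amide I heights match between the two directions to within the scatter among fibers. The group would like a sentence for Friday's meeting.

Normally I would read orientation straight from amide I, using P = (I∥ − I⊥)/(I∥ + I⊥), and the weakness of that is that zero can have two meanings. Axial α-helices give about +0.7 and axial 3₁-helices about −0.7, so a fiber containing both, as a silk may, can be well ordered and still show nothing. For such a sample I would want 1266, 1241 and 1416 cm⁻¹ to be isotropic too before calling it random.

Is there anything here to supply the negative contribution? The NMR report says no. This backbone is all α-helix, so alignment along the fiber would have to push P positive. Amide I can answer the question, and I have no reason to fit the extra bands.

I'll calculate P for each fiber and give the mean with its uncertainty. As always, two polarizations assume symmetry about the axis and could miss a particular tilt, so I'll use the customary wording. My sentence for Friday is: "The helices show no detectable axial alignment, consistent with random orientation."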